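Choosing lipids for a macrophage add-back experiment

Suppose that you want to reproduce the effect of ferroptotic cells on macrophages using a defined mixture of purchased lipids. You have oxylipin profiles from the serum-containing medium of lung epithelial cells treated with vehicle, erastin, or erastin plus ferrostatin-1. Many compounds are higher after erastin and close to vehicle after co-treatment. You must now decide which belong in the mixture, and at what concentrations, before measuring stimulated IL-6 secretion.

The mixture should represent what ferroptosis causes cells to release, and these profiles cannot establish that. Ferrostatin-1 can lower prostaglandin production in healthy cells. If, for illustration, erastin doubled output and the inhibitor halved it in any cell, rescue would look perfect while the doubling remained. Other lipids may appear to rise because dying cells no longer remove them from the medium. Select the ingredients as follows.

1. Prepare vehicle (V), erastin (I), ferrostatin-1 alone (F), both drugs (IF), and medium without cells (M) in parallel. Keep serum and incubation time identical, and record cell counts and death.

2. Retain lipids for which I exceeds both V and M. This may remove much of the list. A value above V alone can be explained by lost consumption.

3. Estimate basal suppression from F/V, checking that F is above the quantification limit. The effect is known from mouse fibroblasts, so its size in epithelial cells must be measured. If it is negligible, the ordinary reading of rescue stands.

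4. Make the decisive comparison, I/V against IF/F, using the interaction term of a two-way ANOVA on log concentrations. Report confidence intervals and absolute amounts. Favor lipids with IF/F near one and clearly below I/V. Set aside those with similar ratios as unresolved.

5. Confirm candidates with RSL3 and with FSP1 overexpression, giving the overexpressing cells their own uninduced baseline. Measure the lipids, because Ptgs2 mRNA does not demonstrate release. Both rescues stop peroxidation along with death, so neither proves that death is necessary. Calling the mixture specific to ferroptosis also requires comparison with other death pathways, triggered without TNF.

6. Supplement vehicle-conditioned medium with each chosen lipid at I minus V, which restores its induced concentration. Test this beside media from all five conditions at the same dilution. Keep F in that comparison, since it can enhance stimulated IL-6 secretion by itself.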